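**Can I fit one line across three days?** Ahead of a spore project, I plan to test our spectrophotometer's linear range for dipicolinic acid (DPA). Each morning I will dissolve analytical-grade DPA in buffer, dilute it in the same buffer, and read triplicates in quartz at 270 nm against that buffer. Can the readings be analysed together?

**Best answer.** Ageing stock would be the usual objection, but yours is fresh daily. The plan does credit a whole optical signal to one compound, which misleads when something else contributes in the sample but not in the blank. Dim adrenal cells, for instance, can show shrunken calcium responses, probably because their own glow swells the baseline. In spore extracts, other absorbers can make a DPA-less mutant match wild type at 270 nm.

That requires extra material, and your tubes contain only DPA and buffer. Your blank already holds everything except the target, so go ahead. Zero on buffer, plot absorbance against concentration, and check that the daily slopes agree. If they do, fit them together over the range where the response stays straight.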